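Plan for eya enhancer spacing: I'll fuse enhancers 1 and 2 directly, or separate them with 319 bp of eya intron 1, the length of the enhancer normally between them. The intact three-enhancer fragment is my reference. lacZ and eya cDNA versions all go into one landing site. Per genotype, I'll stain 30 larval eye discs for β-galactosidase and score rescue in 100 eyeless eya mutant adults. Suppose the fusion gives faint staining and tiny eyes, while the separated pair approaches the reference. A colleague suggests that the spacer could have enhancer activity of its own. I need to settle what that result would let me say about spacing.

Let's start with what we measure. Staining reports accumulated β-galactosidase, and rescue reports whether enough Eya was made in the right cells early enough to build an eye. Both respond to the whole insert, so their agreement doesn't tell us which bases did the work. The shared landing site does remove position as a difference between constructs.

Now suppose spacing were irrelevant and our colleague were right. Enhancers 1 and 2 would be weak together at any distance, and the spacer would have to supply nearly all the missing activity. Introns can contain enhancers, so that is a fair thought. But this particular 319 bp would need to restore roughly the reference pattern, at the timing and level required for rescue. A little background activity wouldn't do that. Unless we picked a known regulatory or strongly conserved stretch, it would be a considerable coincidence. Spacer-only lacZ and cDNA constructs would answer the objection directly, and we'd expect no eye-specific staining or rescue. An unrelated spacer of equal length would also cover sites that work only alongside the two enhancers.

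We should also look at the fusion itself, because the new junction could destroy an activator site or create a repressor site. With both enhancers kept whole, destruction is unlikely, and an accidental site strong enough to nearly silence them is also a long shot. We can inspect the junction sequence for either.

So we'd read the result as good evidence that enhancers 1 and 2 need separation to work effectively together, and that the middle enhancer's specific sequence is largely dispensable in these assays when its length is preserved. Spacer activity is the less likely explanation, although we should call the spacer neutral only after testing it. We couldn't claim that exactly 319 bp is required, or distinguish steric crowding from looping or helical phasing, without a series of lengths.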